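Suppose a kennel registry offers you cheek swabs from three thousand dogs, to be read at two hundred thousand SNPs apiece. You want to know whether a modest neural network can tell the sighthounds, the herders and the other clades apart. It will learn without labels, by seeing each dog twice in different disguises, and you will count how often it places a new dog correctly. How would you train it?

The customary disguise is to cover up some markers, and its flaw is that you end up with about four times the errors you would get by flipping alleles. You might think we should just cover more. But take the maximum from a half to ninety-nine percent, and the gap is still there.

So we deliberately write in wrong genotypes. Each time you show a dog, draw a probability uniformly from nearly zero to 0.99, and change each marker with that probability, by one allele. Zero goes to one. Two goes to one. One goes up or down, fifty-fifty. Afterward, cover some markers as an extra. No real dog mutates like that, of course, yet the network tolerates it. Why flipping wins is still an open question.

We also can't promise the same advantage in people, or with another architecture, so make a habit of checking. Train with covering, with flipping and with both, and let the three nearest training dogs vote on each held-out dog. Repeat with new seeds. If flipping leads by more than the runs wobble, build on it. If not, choose the option that gets the most clades right.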